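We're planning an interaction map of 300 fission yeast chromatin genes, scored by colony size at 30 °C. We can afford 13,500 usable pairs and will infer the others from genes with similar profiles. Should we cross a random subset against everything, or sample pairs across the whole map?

Your incomplete table has to tell you which of its own rows are alike. Rows can be compared only where both have entries, and with independent sampling that overlap falls with the square of coverage, probably making matches unreliable.

At your 30% coverage, two genes would share about 27 partners, against 47 with a panel. Scattering could therefore leave you copying scores from the wrong genes and missing real interactions.

I lean towards the subset. In budding yeast, a random panel can impute better once half or more of the pairs are missing. Other labs' results are mixed, though, and for fission yeast this is only a suspicion. Mask a comparable dense map repeatedly to 30% under both designs, and compare predictions with the hidden scores. If the panel wins, draw 47 genes at random and cross each with every other gene, including fellow members. That takes 12,972 pairs. Spend the remainder on random validation pairs outside the panel.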